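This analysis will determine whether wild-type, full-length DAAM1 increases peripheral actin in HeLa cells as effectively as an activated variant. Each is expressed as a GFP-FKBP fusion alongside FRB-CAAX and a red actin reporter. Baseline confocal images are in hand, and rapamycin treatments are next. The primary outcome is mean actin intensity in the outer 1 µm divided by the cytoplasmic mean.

Variants will be compared only after confirmed recruitment, because actin can retain DAAM1 and make it seem inactive under rapamycin alone. To free it, both groups will receive 500 nM latrunculin A plus 1 µM rapamycin for about 15–20 minutes, until actin nodes form and the fusion lines the membrane. Latrunculin will then be washed out with warm medium containing 1 µM rapamycin. Imaging will follow immediately, as actin returns within minutes. Controls will undergo the same pulse without rapamycin. Because supporting evidence is limited, a pilot will check the timing.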